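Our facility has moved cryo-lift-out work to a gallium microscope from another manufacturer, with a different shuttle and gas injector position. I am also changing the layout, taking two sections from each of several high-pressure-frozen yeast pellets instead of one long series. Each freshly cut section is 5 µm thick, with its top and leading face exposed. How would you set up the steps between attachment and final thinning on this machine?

Build your setup around two platinum depositions, with the first made before any polishing. Your sections still have bare tops, and a beam entering there probably prints their roughness onto the face. Simply polishing and coating therefore leaves milling streaks, called curtains, even with a weak beam.

Work out the stage positions for your shuttle from these orientations. First, hold the grid perpendicular to the injector and cap the tops with organometallic platinum, starting with 20 seconds. Second, bring it perpendicular to the ion beam and polish the faces through the cap at 30 kV and 1 nA. Third, go to a milling angle near 10° and coat the faces, starting with 60 seconds. Then thin at decreasing currents.

Your new injector will have its own deposition rate. Adjust the times on an expendable section until the cap outlasts the polish and some front coating outlasts thinning.

The evidence is qualitative and outcomes vary among facilities, so validate this on your machine. In cryo-TEM, look for a solid platinum rim with few curtains behind it.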